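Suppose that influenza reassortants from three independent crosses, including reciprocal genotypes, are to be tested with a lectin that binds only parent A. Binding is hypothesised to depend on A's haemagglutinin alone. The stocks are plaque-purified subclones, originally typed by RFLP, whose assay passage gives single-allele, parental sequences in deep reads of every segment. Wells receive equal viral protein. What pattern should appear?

Uneven coating could mimic a binding difference, but the protein loads are equal. The design also relies on stock labels to stand for whole genomes, which misleads when typing leaves part of the population or sequence unseen. Reassortants known only from limiting dilution and digests can hide a second segment version, probably from an extra founder, as well as amino acid changes.

Here, however, the very passage being assayed has been re-purified and read in full, and it shows neither. The genotypes can be used as listed.

If the hypothesis holds, stocks with A's haemagglutinin should bind, and those with B's should not, whatever their other segments. Run the assay with the usual parental controls, and accept the assignment if that pattern holds across the crosses.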